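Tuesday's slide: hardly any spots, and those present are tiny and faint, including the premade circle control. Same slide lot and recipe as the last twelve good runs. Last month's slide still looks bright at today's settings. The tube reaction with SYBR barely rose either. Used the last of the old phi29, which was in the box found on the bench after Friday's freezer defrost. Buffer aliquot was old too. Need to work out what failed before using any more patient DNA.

The phi29 most likely lost activity on the bench, with oxidised DTT in the old buffer as my second suspect. The weak premade circle and tube reaction both point to amplification, and the bright archived slide clears the microscope.

I'll run the SYBR tube test on premade circle with new enzyme in fresh buffer, new enzyme in old buffer if any remains, and a no-enzyme blank. If both enzyme reactions rise, the old phi29 was responsible. If only fresh buffer works, the buffer was bad, possibly along with the enzyme. If neither rises, I'll replace the dNTPs, then the circle and primer.

Patient DNA waits until a control slide gives normal counts and brightness. I'll also check what else was in that box, especially ligase and ATP.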